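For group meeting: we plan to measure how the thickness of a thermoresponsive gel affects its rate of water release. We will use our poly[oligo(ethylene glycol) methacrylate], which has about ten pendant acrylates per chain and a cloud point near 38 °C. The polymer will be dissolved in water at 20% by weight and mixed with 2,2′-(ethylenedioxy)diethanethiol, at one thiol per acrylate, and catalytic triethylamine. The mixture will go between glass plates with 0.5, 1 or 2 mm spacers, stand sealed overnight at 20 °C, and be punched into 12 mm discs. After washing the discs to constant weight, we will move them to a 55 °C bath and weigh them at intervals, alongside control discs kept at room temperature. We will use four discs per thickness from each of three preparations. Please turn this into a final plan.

With about ten acrylates per chain and a matched amount of dithiol, we should reach a network at roughly a third conversion, or somewhat later once loops are allowed for. A 20% solution gives us a comfortable margin, so losing a little thiol to oxidation is unlikely to prevent gelation. Curing at 20 °C also keeps us well below the cloud point. Crosslinking may shift the transition, but probably not enough to stop the discs collapsing at 55 °C.

The ester links could hydrolyse in warm base, though washing removes the triethylamine before heating. A dense skin may slow water loss from the discs, but that is part of the behaviour we want to measure. Heat should cross even 2 mm in tens of seconds, much faster than water is likely to leave. The thickest discs will lose proportionally more through their rims, so we should not expect an exact dependence on thickness squared, while the room temperature controls will show losses from repeated handling.

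The less certain point is whether we will have time to fill the moulds. In water, triethylamine readily generates thiolate, and addition to acrylates can set a mixture this concentrated within seconds to minutes. If it thickens during transfer, the 0.5 mm gap is the most likely to trap voids or fill unevenly. Those defects could speed drainage and pass for an effect of thickness. We cannot predict the working time without knowing the catalyst loading, but very little material is needed to find it.

Before casting, we will therefore time gelation in a 200 µL portion, dispersing the dithiol first and adding triethylamine last. If it does not flow freely for long enough to fill all three moulds, we will reduce the catalyst until it does. We will then use that loading for all three preparations and cure, punch, wash and weigh as proposed.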